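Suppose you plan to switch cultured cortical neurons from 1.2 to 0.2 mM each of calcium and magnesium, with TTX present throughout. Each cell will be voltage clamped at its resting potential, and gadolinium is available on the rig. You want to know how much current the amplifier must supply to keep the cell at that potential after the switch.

Measure the holding current at rest in each solution, and subtract the normal value from the low-divalent value, watching that the seal stays stable.

A resting measurement misleads when it is taken as the size of the sodium leak through NALCN. In cultured mouse neocortical neurons, the Gd³⁺-sensitive response reverses near −60 mV, possibly because an outward current masks NALCN, so that purpose requires recording across voltages. Here, however, nothing is being assigned to a channel. Any opposing current belongs in the total that the amplifier must balance. Report the difference at rest as measured.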